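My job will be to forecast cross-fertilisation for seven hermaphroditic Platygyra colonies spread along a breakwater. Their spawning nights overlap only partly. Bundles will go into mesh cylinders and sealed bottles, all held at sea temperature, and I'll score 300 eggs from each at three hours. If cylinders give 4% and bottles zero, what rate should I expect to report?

Overheated bottles would be the usual suspect, but these will stay at sea temperature.

What bothers me is naming a total after one ingredient. Whatever else gets in, and escapes the blank, swells the estimate. A mildly washed tissue pellet gets called "aggregate", for instance, when an actin-binding protein in it is probably mostly normal protein on the cytoskeleton.

My embryos could likewise include eggs fertilised by sperm from their own bundle, making isolated colonies look connected.

So I expect somewhere from zero to 4%. It could all be selfing despite the bottles, and selfing can emerge hours after the usual count. I'll score everything again at six hours, isolate embryos by four cells, and genotype 36-hour larvae against the adults, looking for non-maternal alleles. Without those genotypes, I can report 4% only as an upper bound.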